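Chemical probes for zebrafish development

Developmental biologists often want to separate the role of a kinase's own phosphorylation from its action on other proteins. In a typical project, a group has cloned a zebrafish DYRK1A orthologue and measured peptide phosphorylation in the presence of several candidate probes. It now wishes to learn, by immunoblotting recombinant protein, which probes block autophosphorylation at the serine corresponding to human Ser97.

Replace the tyrosine that aligns with human Tyr319 with glutamate or aspartate, and express the protein in E. coli at about 6 °C. The cold postpones serine phosphorylation, while the acidic residue stands in for the activation-loop phosphotyrosine that appears to be needed first. In DYRK1A, cold alone yields protein that gains no p-Ser97 with ATP, and acidic residues at Tyr321 cause aggregation. Phosphatase treatment of mature enzyme is no substitute, since the event belongs to folding.

This approach is not established for the fish protein. Compare a few expression temperatures and both substitutions, and retain a soluble variant whose weak starting signal rises with ATP. Should the stripped mature fish kinase readily rephosphorylate the site, no mutant is needed.

Keep the preparation chilled until the assay. Preincubate it with probe at 37 °C, supply 100 µM ATP for two hours, and blot for the serine site, phosphotyrosine and total kinase, including vehicle and no-ATP lanes. Include probes that looked inactive against peptide, because that readout can understate potency a hundredfold or more. Finally, retest promising probes on wild type by adding them before cell-free translation.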